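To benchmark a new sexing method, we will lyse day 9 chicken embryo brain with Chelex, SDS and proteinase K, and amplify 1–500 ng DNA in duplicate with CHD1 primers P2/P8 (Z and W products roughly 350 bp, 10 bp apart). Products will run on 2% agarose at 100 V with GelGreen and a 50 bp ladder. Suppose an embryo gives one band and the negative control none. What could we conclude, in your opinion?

Your reading depends on a female's two products looking different from a male's one. At about 350 bp, a 10 bp difference is only 3%. On an ordinary 2% agarose gel, that means roughly half a millimetre to a millimetre of separation, comparable to or less than the width of a band. GelGreen and heavy loading can broaden or shift bands further, so merging is likely.

The comparisons don't rescue this. A sharp ladder shows that you can resolve 50 bp steps, five times the gap you need, and the blank only argues against reagent contamination. Duplicates will merge in the same way. Brightness won't help either, because both sexes carry two CHD1 copies and your input varies widely. Weak W amplification at low input could also hide a female, but resolution is a problem even when both copies amplify perfectly.

You could conclude that CHD1 amplified, but not that the embryo is male, since females will probably show one band too. As a benchmark, this could make correct female calls by your new method look wrong. Run the products on polyacrylamide or capillary electrophoresis, or switch to 2550F/2718R, whose chicken products are roughly 600 and 450 bp. Include known males and females, and score single bands as male only once the female control clearly gives two.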